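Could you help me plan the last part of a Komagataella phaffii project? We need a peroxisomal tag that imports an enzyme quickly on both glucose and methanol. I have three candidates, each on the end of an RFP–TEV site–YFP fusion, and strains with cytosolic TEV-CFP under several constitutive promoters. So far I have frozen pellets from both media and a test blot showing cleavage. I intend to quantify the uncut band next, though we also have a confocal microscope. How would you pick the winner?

I would grow fresh cultures for the microscope. The uncut band measures import only if cutting stops at the membrane. Peroxisomes take in folded complexes, so TEV probably travels in on your fusion and erases much of the difference between tags. That explanation is inferred, but your pellets will let you see whether blots undercount relative to images. RFP released inside stays inside, so score its location.

First, verify that RFP is punctate without TEV and diffuse without a tag. For each medium, pick a protease level that leaves measurable red signal in both compartments, and match strains by CFP.

Collect unsaturated live images with constant settings, and find peroxisomes in the yellow channel. Subtract background and take B as the ratio of mean peroxisomal to mean cytosolic red brightness.

Next, measure v, the peroxisomal fraction of cell volume, as mean organelle volume times number per unit cell volume. Do this separately for each medium, because methanol greatly expands peroxisomes.

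Finally, calculate the approximate imported fraction, Bv/(Bv + 1 − v), and choose the tag that ranks best within each medium.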